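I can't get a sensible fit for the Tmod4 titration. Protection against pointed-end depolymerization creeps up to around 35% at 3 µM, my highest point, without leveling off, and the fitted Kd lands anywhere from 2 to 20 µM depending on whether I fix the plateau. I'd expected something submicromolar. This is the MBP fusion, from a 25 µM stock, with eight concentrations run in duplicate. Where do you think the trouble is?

My first suspect is the MBP, particularly if it's N-terminal, because tropomodulin's N-terminal region contributes to capping. The fit wanders because a curve without a plateau can't separate Kd from maximum protection, but the activity does look weak. Cleave the tag, spin out aggregates, and compare cleaved and mock-treated protein at 0.3, 1 and 3 µM. If cleavage rescues it, titrate that from 10 nM upward.

Next, check whether your expected value was measured with tropomyosin. Tmod caps bare actin much more weakly and can give incomplete protection, although I'd still expect a submicromolar midpoint. Try filaments precoated with muscle tropomyosin, keeping about 1 µM in the dilution buffer and including a tropomyosin-only baseline.

If neither helps, suspect a largely inactive prep or free barbed ends. A gel and size exclusion will reveal truncation or soluble aggregates, both common with MBP fusions, and you can retest the full-length monomer peak. If extra barbed-end capper slows your control, the filaments were undercapped. Use cut tips to avoid shearing them.

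I wouldn't chase the plateau with this stock, since 3 µM is already 12% of the reaction volume. Match that buffer in every well, and if the curve stays shallow, switch to elongation from gelsolin-capped seeds. For now, report 35% protection at 3 µM rather than a Kd.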